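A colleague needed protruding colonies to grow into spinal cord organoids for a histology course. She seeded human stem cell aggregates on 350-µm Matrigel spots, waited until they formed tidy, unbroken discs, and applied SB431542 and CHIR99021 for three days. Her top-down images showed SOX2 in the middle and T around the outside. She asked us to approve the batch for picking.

Those images cannot justify approval. Colonies induced after filling their spots mostly become domes, yet usually display that same marker arrangement. She should check confocal side views for a distinct projection above a flat base. If the whole colony bulges, she should reseed fewer cells and induce once most spots are about half covered or more, while some matrix remains bare. Treatment is three days of 10 µM SB431542 and 3 µM CHIR99021, replaced daily. The ideal coverage is uncertain, so she should try several levels with her line.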